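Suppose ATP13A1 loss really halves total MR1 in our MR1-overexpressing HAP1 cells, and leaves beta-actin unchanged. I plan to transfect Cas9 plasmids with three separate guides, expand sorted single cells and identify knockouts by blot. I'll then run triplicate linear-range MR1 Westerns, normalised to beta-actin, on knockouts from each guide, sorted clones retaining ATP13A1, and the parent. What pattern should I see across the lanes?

Every knockout lane will come from a single cell that has been exposed to Cas9, so each could carry an off-target edit or a clonal peculiarity, such as altered expression of the MR1 transgene. With one knockout compared only against the parent, that could plausibly mimic or mask a twofold effect.

For it to mislead here, however, it would have to track ATP13A1 status across independent clones. Three guides with different sequences are very unlikely to share an off-target site that affects MR1. Clonal variation can push MR1 either way, and has no reason to favour the knockouts over the ATP13A1-positive clones, which went through the same sorting and expansion. Clones are also being chosen by their ATP13A1 blot, without regard to MR1. These effects should therefore add some scatter between clones while leaving the difference between groups intact.

The parent and the sorted clones retaining ATP13A1 should show an ATP13A1 band and strong MR1 bands of similar intensity. Knockouts from all three guides should lack ATP13A1 and show MR1 bands that are clearly present but about half as intense. Beta-actin should be even across all lanes, apart from small loading differences.

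After dividing MR1 by actin and setting the parent to 1.0 on each blot, the retaining clones should cluster near 1.0 and the knockouts near 0.5. As a rough guide, ordinary blot and clone variation might put individual controls at 0.8 to 1.2 and individual knockouts at 0.4 to 0.6. Because detection is in the linear range, half the protein should give half the background-subtracted signal, and averaging the triplicates should resolve that comfortably.

The expected pattern is full MR1 wherever ATP13A1 remains, and about half as much wherever it is lost, whichever guide was used.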